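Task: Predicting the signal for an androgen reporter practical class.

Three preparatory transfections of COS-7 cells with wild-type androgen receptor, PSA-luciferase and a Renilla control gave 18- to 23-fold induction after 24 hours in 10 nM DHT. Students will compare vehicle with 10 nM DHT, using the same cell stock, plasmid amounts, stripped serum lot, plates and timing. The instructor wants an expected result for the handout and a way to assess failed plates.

An androgen reporter's response to dose depends on its promoter and can be much steeper than receptor binding suggests. This causes trouble when a strong result is used to predict a lower dose or another construct. In COS-7 cells, PSA can be nearly inactive at 1 nM DHT even though a tandem-element reporter responds. Experience varies across laboratories, so anyone lowering the dose should measure the response there first.

This class will use 10 nM, the very dose already measured, with the same promoter and conditions. Nothing is being extrapolated. Use the preparatory results directly, without adding a titration or a second androgen reporter.

1. Put roughly 20-fold induction in the handout, noting that beginners' results will probably scatter more widely than the instructor's.

2. Give each group triplicate vehicle wells and triplicate DHT wells, transfected from one master mix. Match the solvent concentration and include untransfected wells for background.

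3. Have the instructor run a reference set with the class reagents to confirm the expected response on the day.

4. After 24 hours, lyse the cells and read both luciferases. Subtract the background from each channel, then divide firefly by Renilla for every well.

5. Calculate fold induction as the mean DHT ratio divided by the mean vehicle ratio. Have students show their individual wells alongside the mean.

6. Treat a flat result as a likely technical fault. If both luciferases are weak, check cell health, transfection and lysis. If Renilla is normal, check that hormone, receptor plasmid and reporter plasmid were added, and that DHT did not reach the vehicle wells. If the reference set also fails, examine the shared reagents first.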